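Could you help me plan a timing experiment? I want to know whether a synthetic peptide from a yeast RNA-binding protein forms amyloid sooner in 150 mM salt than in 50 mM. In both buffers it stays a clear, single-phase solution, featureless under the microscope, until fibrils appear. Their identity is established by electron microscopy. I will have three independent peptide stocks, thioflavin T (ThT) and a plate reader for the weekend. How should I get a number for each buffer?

Most people would first add ThT, record fluorescence against a blank and see which curve rises sooner. That is the right experiment here.

ThT needs more care when someone is judging condensates by their appearance. Droplets of purified TIA-1 with single-stranded DNA stain from the outset, then look the same by eye while the sample forms amyloid. Your peptide goes from a single-phase solution to fibrils, so there is no droplet glow or shape to mislead you. Take these steps.

1. Prepare each stock in both buffers, keeping the peptide concentration, dye concentration and volume the same. Salt should be the only difference within a pair.
2. Make a blank for each buffer, containing dye but no peptide.
3. Seal the plate and start reading straight after mixing, noting any delay. Use the same temperature, shaking and gain throughout, and leave room for the signal to grow without saturating the detector.
4. Subtract the matching blank from each trace. Check that the trace rises clearly and reaches a plateau. If it is still climbing when the weekend ends, it needs a longer run before you can assign a half-time.
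5. Calculate the midpoint as the starting signal plus half the difference between the plateau and the starting signal. Read off the time at which the trace crosses it. This marks half the fluorescence change, which need not mean that half the peptide has converted.
6. Compare the two half-times within each stock, and report the mean difference and its spread across the three stocks. Repeated wells from one stock count as one preparation.

You already know that the product is fibrillar in both buffers. Read the rise above the blank as fibril formation, and call a buffer faster if its half-time is consistently shorter.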